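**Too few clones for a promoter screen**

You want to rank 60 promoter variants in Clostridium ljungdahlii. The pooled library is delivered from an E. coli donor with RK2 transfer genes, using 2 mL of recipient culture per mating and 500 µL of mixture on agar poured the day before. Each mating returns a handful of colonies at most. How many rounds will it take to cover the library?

Each colony arises from a rare transfer between touching cells, so expect only a couple per million recipients. Wet matings yield fewer, probably because suspended cells lose contact. Repeating a small, wet mating will build your library very slowly, so fix it first.

1. Dry rich, antibiotic-free 1.5% agar plates, unsealed and inverted, at 37 °C for one to two days, then make them anaerobic. Brief surface drying is unlikely to suffice.
2. Pellet about 40 mL each of recipient (OD600 0.2–0.3) and donor (0.2–0.5). Wash the donor in anaerobic medium and combine in about 100 µL altogether.
3. Spread and incubate anaerobically, unbagged, at 37 °C for 12–20 hours. Let the mixture dry completely.
4. Scrape into 2–3 mL of medium, embed in selective medium with 1.5% low-melting agarose at about 37 °C, and count after three to seven days.

The evidence for drying is narrow, so measure your new yield in triplicate. Divide the colonies needed by that yield to get the number of matings. About 180 colonies should capture 95% of 60 equally represented variants.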